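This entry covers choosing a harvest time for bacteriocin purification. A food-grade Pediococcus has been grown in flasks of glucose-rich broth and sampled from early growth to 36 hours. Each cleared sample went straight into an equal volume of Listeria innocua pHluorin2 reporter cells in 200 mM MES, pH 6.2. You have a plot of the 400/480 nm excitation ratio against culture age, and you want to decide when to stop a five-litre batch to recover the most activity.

Repeat the time course with every sample adjusted to pH 6.2 with NaOH before choosing a time. Lactic acid accumulates as the culture ages, and late samples can weaken the fluorescence and eliminate both excitation peaks despite the MES. An apparent rise or loss of activity may therefore be false.

Give the adjusted samples 30 minutes with the reporter at 1:1, alongside sterile medium, 10 µg/mL nisin, and neutralized producer and non-producer controls. Excite at 400, 440 and 480 nm and detect at 520 nm. At every time point, require F400 − 2×F440 + F480 > 0, which shows that the dip between the peaks survives. Where it does not, check the pH and reassay, however normal the ratio looks. Compare full spectra with controls for dim or marginal wells.

From valid ratios, R = F400/F480, calculate percent intact = 100×(R − Rnisin)/(Rmedium − Rnisin). Choose the time whose sample stays at or below 50% at the greatest dilution, and confirm it in a fresh culture.

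This interference has been little studied, so test a late sample both unadjusted and adjusted to see whether it distorts your spectra.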